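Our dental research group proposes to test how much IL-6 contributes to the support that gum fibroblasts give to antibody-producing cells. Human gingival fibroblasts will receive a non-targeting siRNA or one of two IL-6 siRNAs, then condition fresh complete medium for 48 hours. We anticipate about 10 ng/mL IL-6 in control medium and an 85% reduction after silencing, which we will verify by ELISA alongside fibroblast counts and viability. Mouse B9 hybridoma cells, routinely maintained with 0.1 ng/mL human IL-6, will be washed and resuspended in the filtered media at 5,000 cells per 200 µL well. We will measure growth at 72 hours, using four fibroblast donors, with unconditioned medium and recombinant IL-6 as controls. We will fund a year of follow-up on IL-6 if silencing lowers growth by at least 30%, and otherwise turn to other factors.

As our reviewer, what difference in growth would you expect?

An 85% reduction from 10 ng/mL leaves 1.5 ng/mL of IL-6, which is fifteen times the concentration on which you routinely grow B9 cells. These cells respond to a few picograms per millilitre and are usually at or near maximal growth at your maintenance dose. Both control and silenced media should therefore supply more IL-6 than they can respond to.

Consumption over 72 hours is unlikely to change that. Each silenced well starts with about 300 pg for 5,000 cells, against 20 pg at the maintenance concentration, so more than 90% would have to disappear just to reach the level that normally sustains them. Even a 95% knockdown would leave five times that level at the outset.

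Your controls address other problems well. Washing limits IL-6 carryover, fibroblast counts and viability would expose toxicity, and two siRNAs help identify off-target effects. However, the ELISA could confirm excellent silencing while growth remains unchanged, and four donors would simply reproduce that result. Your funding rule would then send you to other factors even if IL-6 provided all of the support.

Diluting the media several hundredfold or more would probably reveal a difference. The question is at what dilution growth begins to follow IL-6 concentration again. At 1:100, control medium would only just reach your maintenance dose. At 1:1,000, the two media would supply about 10 and 1.5 pg/mL, which the cells are much more likely to tell apart.

For the undiluted media you propose, I expect little or no difference in growth, well short of 30%, and that result would be no reason to abandon IL-6.

I recommend first titrating control medium in fresh complete medium, from undiluted to about 1:100,000, beside a recombinant IL-6 curve. Choose a dilution at which growth is just below its plateau and well above baseline, and fix it before comparing control and silenced media, identically diluted, across your four donors. Apply your funding rule only to that comparison, and report the undiluted result alongside it. A drop with both siRNAs would show that IL-6 contributes to B9 growth at that dose, although it would not establish that plasma cells in the gum require it.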